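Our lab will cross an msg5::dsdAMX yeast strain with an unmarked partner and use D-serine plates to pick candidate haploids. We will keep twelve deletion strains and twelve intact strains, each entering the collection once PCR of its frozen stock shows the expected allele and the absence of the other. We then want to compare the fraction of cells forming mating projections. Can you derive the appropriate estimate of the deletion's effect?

Let the true mean fractions be D for deletion strains and W for intact strains. Suppose a share a of the strains labeled as deletions are really intact, and a share b of those labeled intact are really deletions. The two groups then have expected means of (1 − a)D + aW and (1 − b)W + bD. Subtracting gives (1 − a − b)(D − W).

That multiplier is a concern when D-serine growth supplies the final dsdAMX genotype, since about one call in ten or more can be wrong even with correct parental controls and 1:1 segregation.

In your design, the plate only nominates candidates. Every retained stock gets its label from a PCR test of both alleles, so a miscalled candidate is removed before it contributes a measurement. Both a and b are effectively zero, and the expected difference is simply D − W.

Calculate the projection fraction for each strain and subtract the intact mean from the deletion mean. The standard error is √(s₁²/12 + s₂²/12), where s₁ and s₂ are the standard deviations among strains in each group. Go ahead with the comparison as planned.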